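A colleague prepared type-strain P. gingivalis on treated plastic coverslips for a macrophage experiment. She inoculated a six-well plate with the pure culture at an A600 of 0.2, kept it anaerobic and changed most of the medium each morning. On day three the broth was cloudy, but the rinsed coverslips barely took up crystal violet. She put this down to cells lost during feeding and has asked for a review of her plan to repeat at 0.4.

The repeat should go down to 0.01, which is one-twentieth of her original inoculum. Cloudy broth suggests that she had plenty of bacteria and that they failed to attach. Crowded starts can suppress biofilm formation in this system, so doubling could waste another three days, whereas 0.01 establishes despite daily feeding.

Because support for this pattern is limited to one laboratory and is unquantified, she should include 0.003 and her original 0.2 alongside it. She can then choose by crystal violet retained on rinsed coverslips, after subtracting an uninoculated one.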